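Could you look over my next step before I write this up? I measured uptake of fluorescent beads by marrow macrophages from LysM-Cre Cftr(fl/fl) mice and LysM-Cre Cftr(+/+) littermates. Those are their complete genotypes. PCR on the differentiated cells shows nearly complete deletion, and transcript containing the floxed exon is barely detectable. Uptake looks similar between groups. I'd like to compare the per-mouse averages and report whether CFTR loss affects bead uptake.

Your donors have a myeloid deletion and no rescue transgene, so your comparison is sound. Normal responses become misleading in gut-corrected FABP-hCFTR mice, whose macrophages express human CFTR that mouse assays overlook. Your animals have no human gene to express, and you have already matched for Cre and measured deletion.

Go ahead and average the wells for each mouse, compare genotypes while accounting for experiment day, and report the difference with its confidence interval. If that interval excludes a meaningful change, conclude that CFTR loss has little effect on bead uptake under these conditions.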